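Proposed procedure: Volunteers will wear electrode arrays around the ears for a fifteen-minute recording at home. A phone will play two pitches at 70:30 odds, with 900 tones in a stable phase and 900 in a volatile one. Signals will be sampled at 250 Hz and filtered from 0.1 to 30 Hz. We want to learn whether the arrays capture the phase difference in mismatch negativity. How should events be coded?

Reviewer's comments: A brief recording is being asked to resolve a change within an effect. Such changes need more observations than the effect itself, because they are usually smaller and depend on more separately estimated averages. Restrictive coding can use up that margin unnoticed.

At your odds, the familiar requirement for five matching predecessors retains only about 47 deviants per phase. Even 50–60 is marginal with lightly filtered scalp electrodes. Ear arrays have different signal and noise levels, but I suspect that they would struggle too, and you might blame the device for a shortage created in analysis. I recommend the following.

1. Make two identical preceding tones the prespecified minimum for a deviant throughout, and code each run's third tone as a standard.
2. Count eligible events in the phone's playlists. Independent draws should give about 190 deviants per phase before rejection.
3. Pilot with central scalp electrodes as well, examining latencies near 200 ms, since extra trials can't guarantee that the effect reaches the ears.
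4. Run the five-tone coding as a secondary analysis. If it gives much the same effect with less precision, read that as a sign of too few trials, and assess the arrays on the two-tone coding.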